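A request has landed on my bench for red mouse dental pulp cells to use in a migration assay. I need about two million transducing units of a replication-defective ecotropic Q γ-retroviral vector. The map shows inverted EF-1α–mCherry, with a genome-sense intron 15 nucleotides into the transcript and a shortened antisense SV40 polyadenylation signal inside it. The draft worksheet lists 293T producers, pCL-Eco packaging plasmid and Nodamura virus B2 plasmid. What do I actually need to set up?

I need to cross B2 off. This RNA interference suppressor helps plain inverted cassettes, but mine already has an intron designed to terminate the opposing transcript. In precisely this vector and producer line, the pair yields less than the intron alone.

I'll use calcium phosphate with 2 μg vector and 2 μg pCL-Eco per 9.5 cm² well. At roughly a million units per mL, collecting 4 mL leaves a margin. I'll titer on mouse cells, keeping red cells under 25%, and divide the product of red fraction and cells seeded by the mL applied.

My benchmate asks, "How much can you trust leaving it out, and what if the stock is still weak?"

The direction is established for this system, though my exact yield will depend on the transfection. Dark producers won't diagnose anything, since the intron silences their mCherry. If titer disappoints, I'll check cell health and DNA quality, then compare no addition, 1 μg B2 plasmid and 1 μg empty CMV plasmid in three matched preparations. B2 returns only if it beats no addition. This week's batch goes ahead without it.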